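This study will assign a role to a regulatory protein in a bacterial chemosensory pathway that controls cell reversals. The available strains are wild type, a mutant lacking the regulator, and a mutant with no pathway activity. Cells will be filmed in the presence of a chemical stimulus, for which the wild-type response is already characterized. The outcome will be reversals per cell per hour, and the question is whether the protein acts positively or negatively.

All three strains will be compared at zero, quarter, half and full wild-type saturating dose, with motility confirmed throughout. Saturation alone could mislead because, as in Myxococcus xanthus, a mutant missing an inhibitor can reverse excessively at low stimulus yet stop at high stimulus.

A curve that exceeds wild type and never falls beneath it will indicate an inhibitor over that range. A consistently lower curve will favor a positive component, although high basal signaling will require retesting with that signaling reduced. A curve that starts high and collapses will be reported whole, and the protein will not be classed as a required activator.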